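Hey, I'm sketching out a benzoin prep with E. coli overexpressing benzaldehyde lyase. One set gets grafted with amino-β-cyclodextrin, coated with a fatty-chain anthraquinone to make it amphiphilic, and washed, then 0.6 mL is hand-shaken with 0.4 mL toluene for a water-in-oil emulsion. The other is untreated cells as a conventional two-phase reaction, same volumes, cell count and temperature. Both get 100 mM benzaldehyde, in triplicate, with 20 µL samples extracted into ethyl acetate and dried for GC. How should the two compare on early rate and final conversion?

I picture the benzaldehyde starting mostly in the toluene, from which it must reach the lyase inside the cells. Untreated cells are fed across a small interface, while coated cells sit on droplet surfaces, close to the supply. Could hand-shaking be too weak to create that advantage? It would have to leave the phases almost undispersed. Even 0.3 mm droplets from 0.6 mL of water provide roughly 120 square centimetres, against about one for a flat interface, and adsorbed cells resist coalescence. Hand-shaking should suffice.

Next I ask whether the aldehyde could become something else. Air and an illuminated anthraquinone could make some benzoic acid, but with a washed surface coating and no deliberate irradiation, I'd expect that to be minor beside an overexpressed lyase.

The benzoin then moves mostly into toluene. Two aldehydes make one product, so the ceiling is 50 mM on the same volume basis. Some could crystallise late or stay with the cells, making a 20 µL sample unrepresentative. Ethyl acetate will recover what is sampled, so I'd mix before sampling and extract the whole vial at the end. This is unlikely to reverse the early ranking.

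I expect the emulsion to be clearly faster initially, plausibly by a few times, since enzyme capacity eventually limits the benefit of extra area. It should reach high conversion sooner and lead at a fixed practical endpoint. The coating doesn't change the equilibrium, so untreated cells may close the gap on longer incubation if their enzyme stays active.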